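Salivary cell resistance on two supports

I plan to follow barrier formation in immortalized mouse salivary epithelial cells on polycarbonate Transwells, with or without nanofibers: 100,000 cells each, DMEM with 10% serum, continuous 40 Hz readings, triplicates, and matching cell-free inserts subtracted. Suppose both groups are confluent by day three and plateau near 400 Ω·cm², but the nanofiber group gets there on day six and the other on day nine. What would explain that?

I start by following the current, which crosses the medium, the support and then the cell layer. Could the support account for the rise? Fibers might swell or collect serum protein, but the matching blanks experience that too. Cells could also cover pores, which the blanks would miss. However, coverage without sealed junctions typically adds only tens of Ω·cm², as a rough estimate, and I would need hundreds. Both groups are also covered by day three, well before either plateaus, and they finish at the same value.

Next I wonder whether current bypasses the junctions by charging the membranes. At roughly 1 μF/cm², that route presents about 4,000 Ω·cm² at 40 Hz, ten times the plateau. It could barely shift the reading, let alone create a three-day lead. Most current therefore passes between the cells, where tight junctions limit it.

My reading is that the nanofibers speed junction maturation after confluence, probably because a surface resembling basement membrane promotes adhesion, polarization and junction assembly. The shared plateau suggests that both groups form a similarly tight barrier, with the nanofiber group finishing about three days sooner. I would expect continuous ZO-1 and occludin borders to appear earlier on the fibers, around days four to six.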